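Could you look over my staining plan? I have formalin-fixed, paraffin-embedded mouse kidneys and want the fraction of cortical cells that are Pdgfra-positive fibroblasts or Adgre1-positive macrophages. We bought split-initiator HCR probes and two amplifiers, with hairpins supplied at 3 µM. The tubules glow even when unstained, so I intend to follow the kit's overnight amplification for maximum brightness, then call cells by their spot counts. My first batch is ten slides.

Keep the overnight incubation, but start with 6 nM of each hairpin instead of the standard 60 nM. Overnight, excess hairpins can generate nonspecific signal, probably by sticking to tissue or polymerizing without an initiator. That could put tubular cells into your macrophage count. Stopping early would dim real spots against those bright tubules.

The advantage of 6 nM rests on one laboratory's experience and has not been quantified, so first try 6, 20 and 60 nM on adjacent sections, each with a no-probe control. Include a section without hairpins to show autofluorescence alone. Take the lowest concentration that still detects known positive cells.

At 6 nM, your batch would go as follows:

1. Hybridize and wash the probes as usual.
2. Calculate each stock volume as 6 nM × 1,000 µL ÷ 3,000 nM, which is 2 µL.
3. Heat the four hairpins in separate tubes at 95 °C for 90 seconds. Cool them in darkness at room temperature for 30 minutes while the sections equilibrate in amplification buffer.
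4. Add all four to 992 µL of that buffer. Apply 100 µL per slide, coverslip, and leave for 12 to 16 hours in the dark at room temperature.
5. Wash in 5× SSC with 0.1% Tween 20 for 5, 15, 15 and 5 minutes. Stain nuclei, quench autofluorescence and mount.
6. Image a dye-free channel alongside your markers, and exclude cells that glow in it.
7. Count spots within expanded nuclear outlines. Put each threshold at the upper tail of that marker's count distribution and confirm it against the images. Positive cells should have the expected shapes and rarely carry both markers.

This has not been validated for absolute molecule counts. If you need those, also test digital HCR at 60 nM for 45 to 90 minutes, and report integrated intensity where spots still merge.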